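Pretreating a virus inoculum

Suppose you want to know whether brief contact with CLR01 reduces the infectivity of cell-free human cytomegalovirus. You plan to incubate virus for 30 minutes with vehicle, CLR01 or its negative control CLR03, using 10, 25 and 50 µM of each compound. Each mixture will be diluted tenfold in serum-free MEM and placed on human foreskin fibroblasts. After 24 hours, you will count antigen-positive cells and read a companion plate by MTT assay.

A quick comparison with CLR03 can understate inhibition by CLR01 if the control itself lowers the assay signal. That risk arises when foreskin fibroblasts spend a day in serum-free MEM with more than about 17 µM CLR03, which reduces their metabolic viability. The same cells tolerate CLR01 at 50 µM. When cells receive such doses directly, specificity should rest on pairs at 15 µM or less, with stronger CLR01 treatments judged against vehicle.

What matters, however, is the concentration that reaches the cells, which is the pretreatment concentration divided by the dilution factor. Here, 10, 25 and 50 µM in the tube become 1, 2.5 and 5 µM in the well. Even the strongest mixture leaves the fibroblasts with less than a third of the concentration at which CLR03 begins to affect them.

Express each count as a percentage of vehicle, and use the companion plate for the routine confirmation of viability. Keep the fully matched design, and compare CLR01 with CLR03 at all three pretreatment doses.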